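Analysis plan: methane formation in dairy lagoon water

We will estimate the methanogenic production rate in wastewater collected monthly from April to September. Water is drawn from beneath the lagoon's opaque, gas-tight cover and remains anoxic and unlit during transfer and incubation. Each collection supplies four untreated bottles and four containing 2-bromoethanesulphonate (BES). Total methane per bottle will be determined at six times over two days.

We will estimate methanogenesis as the mean untreated slope minus the mean BES slope, per litre, with a confidence interval based on replicate bottles. In oxygenated water exposed to light, BES can stimulate other methane sources and hide its own inhibitory effect, making independent evidence of methanogens necessary. These samples have neither oxygen nor light, so the conventional interpretation stands and no stimulation term is needed. Each month's result will be reported as BES-sensitive methanogenesis, which is a conservative estimate if inhibition is incomplete.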